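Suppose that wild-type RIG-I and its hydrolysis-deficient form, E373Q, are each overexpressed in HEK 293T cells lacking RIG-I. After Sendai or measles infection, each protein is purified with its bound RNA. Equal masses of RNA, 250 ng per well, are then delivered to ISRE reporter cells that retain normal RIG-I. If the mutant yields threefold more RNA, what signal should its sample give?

Write the viral fraction as V/T, where V is captured viral RNA and T is total recovered RNA. Tripling T predicts one-third of the activity only if V stays constant and the response is proportional. The mutant sample actually reads near background, while wild type stimulates. Host RNA probably replaces viral RNA, though weaker infection or dilution could also explain this.

Each assumption therefore needs a measurement. Test the response by serially diluting wild-type RNA in uninfected-cell RNA at constant mass. Measure V by RT-qPCR per recovered protein, alongside viral RNA in the inputs. Plan for an inactive mutant sample.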